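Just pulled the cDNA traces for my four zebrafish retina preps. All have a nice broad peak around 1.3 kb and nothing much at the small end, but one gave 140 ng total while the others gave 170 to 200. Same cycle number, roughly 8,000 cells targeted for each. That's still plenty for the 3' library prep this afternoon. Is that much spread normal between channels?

Yes, that's normal. Your 140 ng prep is only about 25% below the middle of the others, and small differences in cell counting, capture and bead cleanup easily produce that much. A broad peak around 1.3 kb with little at the small end is what good cDNA looks like, so go ahead with all four.

Assuming the standard 10x 3' workflow, you carry forward a quarter of the cDNA, which gives 35 ng for that prep and about 43 to 50 ng for the others. Choose the sample index PCR cycles from those input amounts, rather than the totals. They are close enough to run with one cycle number from your kit version's table, and there's no need to equalize the input.

Keep the remaining cDNA at -20 °C as a backup, and pool by the molarity of the finished libraries.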